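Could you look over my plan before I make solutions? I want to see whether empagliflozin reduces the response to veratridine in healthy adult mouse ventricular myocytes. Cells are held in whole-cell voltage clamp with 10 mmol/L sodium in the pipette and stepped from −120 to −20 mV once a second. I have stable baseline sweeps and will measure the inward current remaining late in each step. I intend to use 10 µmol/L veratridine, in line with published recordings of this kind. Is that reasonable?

Yes, go ahead. Micromolar veratridine becomes a problem in intact, paced cells, where prolonged depolarization and accumulating sodium drive calcium overload, and nanomolar doses can suffice. Your amplifier controls voltage and your pipette dialyzes sodium, so that amplification is absent and published clamp doses are the right guide.

Record baseline, apply 10 µmol/L until the late current stabilizes, add empagliflozin, and then wash the empagliflozin out. Keep the pulse protocol constant throughout. Finish with a fully blocking concentration of tetrodotoxin, subtract the residual current, and compare the same late window within each cell.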